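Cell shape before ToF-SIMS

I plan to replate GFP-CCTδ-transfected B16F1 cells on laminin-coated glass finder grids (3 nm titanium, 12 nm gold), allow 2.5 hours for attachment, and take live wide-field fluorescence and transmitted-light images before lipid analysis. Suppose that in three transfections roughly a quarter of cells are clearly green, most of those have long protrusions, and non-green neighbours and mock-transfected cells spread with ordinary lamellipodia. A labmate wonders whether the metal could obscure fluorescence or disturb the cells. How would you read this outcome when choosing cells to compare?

Let's start with what the metal does to light. Gold quenches fluorophores within roughly tens of nanometres, while most of our GFP sits much farther away in the cytoplasm. The film also dims transmission, perhaps by roughly half, but a quarter of the cells are clearly green. At worst, we would miss some weak expressers.

Could the surface or handling cause the protrusions? Titanium and gold are well tolerated, laminin encourages B16F1 spreading, and 2.5 hours is enough for attachment. Non-green neighbours share the surface, replating and illumination, while mock cells share the transfection reagent. Both form ordinary lamellipodia, so these factors are poor explanations for a shape that follows green fluorescence across three transfections.

The tag is the remaining difference. GFP alone is unlikely to produce long protrusions, although it can hinder a subunit's assembly into the CCT complex, so we should name the fusion when describing the effect.

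We can read this as a protrusion phenotype associated with GFP-CCTδ expression and keep the coated grids. We should choose clearly green cells, recording their shape and grid position, and compare them with nearby cells at background fluorescence, using mock cells as a second reference free of weak expressers.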